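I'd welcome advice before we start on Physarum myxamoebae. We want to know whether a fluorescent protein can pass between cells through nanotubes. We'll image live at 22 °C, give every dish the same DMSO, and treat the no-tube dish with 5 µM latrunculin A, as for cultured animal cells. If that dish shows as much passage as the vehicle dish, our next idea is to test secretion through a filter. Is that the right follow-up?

Many people would first blame the solvent, but equal DMSO takes care of that comparison.

My concern is that you would abandon a route because a borrowed inhibitor failed to stop traffic. That reasoning holds only if the inhibitor really closes the route in the new organism. Taking away one structural element may leave a passage open, perhaps because a different element can maintain it.

For you, the element is F-actin and the passage is the tube. Another amoeba, Dictyostelium, still makes tubes in 5 µM latrunculin A, and makes about 25-fold more than usual in 10 µM latrunculin B. Microtubule support is a possible explanation. The evidence is thin and doesn't establish anything for Physarum, but similar behaviour would send you hunting for secretion while the tubes were still there.

Before buying filters, count connections in the treated dish, since rounded cells are no proof that they have gone. Alongside it, test vehicle, 10 µM latrunculin B, 50 µM cytochalasin D, and those last two together. That cytochalasin dose is the one to use in Dictyostelium, where it leaves no detectable tubes with or without latrunculin B. Keep the drugs on for 20–60 minutes and through live imaging, and search above the substrate, aiming for 1,000 cells per treatment. If you can see tubes elsewhere but none under cytochalasin, repeat the protein experiment with cytochalasin D as the no-tube condition.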